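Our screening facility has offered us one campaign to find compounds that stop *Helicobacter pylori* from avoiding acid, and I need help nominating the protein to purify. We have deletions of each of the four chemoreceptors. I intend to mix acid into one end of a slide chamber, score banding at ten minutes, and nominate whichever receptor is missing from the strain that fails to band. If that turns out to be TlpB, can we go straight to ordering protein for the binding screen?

Hold the order, because that choice could spend your campaign on a protein that cells do not need for escape. Bacteria lacking TlpB make no band after a bolus but still swim away from a small acid source within seconds. Even complete inhibition of TlpB should leave that response in place.

Looking for one protein is a second problem. Each single chemoreceptor knockout flees acid. In strain PMSS1, escape disappears when TlpA and TlpD are both lost, so they are the pair to test first in yours.

Here is how I would choose the targets.

1. Add double deletions, including ΔtlpA ΔtlpD, to your four singles. Use the parent as the responder and ΔcheW as the nonchemotactic reference.
2. Prepare motile cells at OD600 0.3 in Brucella broth with 10% fetal bovine serum, near pH 6.7. Hold 270 µl within a grease ring on a glass-bottom dish at 37°C.
3. Deliver 100 mM HCl continuously through a microinjection needle, beginning at 30 hPa.
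4. Take phase-contrast video at 30 frames per second. Start 4–10 seconds before the needle goes in and continue for 10–30 seconds afterward.
5. For three to five movies of each strain, count swimming tracks in six-frame blocks and normalize to the counts before insertion. A responding strain is largely gone in about 10 seconds. A defective one keeps swimming around the tip.
6. Separate acid blindness from broken steering with a needle of 50 mM HCl plus 5 mM urea, in urea-depleted medium. The parent halts short of the tip. An acid-blind mutant that still has TlpB follows the urea in and leaves no clear zone.

I expect only strains missing both TlpA and TlpD, along with ΔcheW, to linger in the acid. On that result, nominate both proteins, and judge hits in the needle assay by whether a compound or a pair of compounds keeps wild-type cells swimming at the tip.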